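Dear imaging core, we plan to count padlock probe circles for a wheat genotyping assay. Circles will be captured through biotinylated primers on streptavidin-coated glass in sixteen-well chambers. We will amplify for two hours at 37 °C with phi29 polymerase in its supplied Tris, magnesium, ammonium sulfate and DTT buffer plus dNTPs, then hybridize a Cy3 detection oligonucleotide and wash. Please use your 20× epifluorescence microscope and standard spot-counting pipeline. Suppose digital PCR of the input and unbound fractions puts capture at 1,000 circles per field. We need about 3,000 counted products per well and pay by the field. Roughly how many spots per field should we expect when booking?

It helps to separate a captured circle from a counted spot. Digital PCR tells you how many circles left the solution, including any stuck to chamber walls. To be counted, a circle must also be primed, copied at length, retained through washing and recognized as one bright object.

Most of the ingredients give little cause for worry. DTT reduces disulfide bonds, but streptavidin has none, and its grip on biotin should largely last two hours at 37 °C. Phi29 can nibble free primer ends, but a paired end with dNTPs present is mainly extended. The enzyme does lose activity faster at 37 °C than at 30 °C, and your mixture lists no carrier protein to keep it off the walls, so some products may be short. Still, even a few tens of kilobases provide hundreds of Cy3 binding sites.

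Now consider the product itself, which is a very long, charged strand held by one end. Magnesium helps it coil, but your buffer contains no crowding agent, such as polyethylene glycol, to pack it tightly. The glass offers somewhere to stick, and washing supplies a flow that can spread it out. The risk is a mixture of compact dots and faint, irregular smears. A standard pipeline at 20× will miss dim products and may split stretched ones into several spots, so even a high count would not prove efficient detection.

Overlap matters much less. A thousand objects about a micrometre wide cover under one percent of a typical field. The uncertain losses are in amplification and recognition, and because they multiply, booking only three fields would be optimistic.

Expect roughly 300 countable products per field and book ten fields per well. This is a judgement that could be off by about threefold, though I am fairly confident that correctly counted products will fall short of 1,000. Before accepting the counts, compare the pipeline's marked spots with the raw images, because diffuse products risk being missed or counted more than once.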